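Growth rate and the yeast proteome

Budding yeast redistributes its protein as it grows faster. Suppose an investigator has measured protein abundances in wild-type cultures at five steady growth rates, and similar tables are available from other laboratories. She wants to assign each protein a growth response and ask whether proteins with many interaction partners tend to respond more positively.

A measured growth slope reflects the study as well as the gene. Measurement error and the choice of nutrients can change its sign, and can conceal or invert a pattern across the proteome. The investigator should therefore use every wild-type, steady-state dataset whose growth rates differ at least twofold.

After converting abundances to copy fractions, she regresses their natural logarithms on growth rate, one dataset at a time, with at least three conditions per fit. Keeping the fits apart prevents laboratory offsets from appearing as growth responses. Each yields a slope k with standard error SE. Proteins found in most datasets receive the value Σ(k/SE²)/Σ(1/SE²), after a check that no small dataset dominates through an accidentally low error.

To see whether noise still matters, she rebuilds these values from roughly 100 random selections of conditions at each of several sizes. A correlation with partner number that has not leveled off is probably understated. How much extra conditions help in yeast must be judged from this curve. The result describes an average across environments and cannot speak for any single nutrient limitation.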